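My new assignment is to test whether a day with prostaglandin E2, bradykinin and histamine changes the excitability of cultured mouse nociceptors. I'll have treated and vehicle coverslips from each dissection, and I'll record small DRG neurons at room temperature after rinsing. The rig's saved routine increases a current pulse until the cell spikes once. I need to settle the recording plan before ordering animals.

First I'll pilot ramps alongside steps in every cell, using treated and vehicle neurons from the same dissections. My reason comes from KCl. After a day of that treatment, small mouse DRG neurons are harder to fire with ramps and spike less to strong steps, while step rheobase usually looks much the same. The saved routine can overlook such a change. I don't know that ramps offer any advantage with inflammatory mediators, which might well push excitability the other way.

I'll hold at −60 mV and use 1 s stimuli of both shapes, increasing by 10 pA up to 1 nA. After finding step rheobase, I'll count spikes there and at double, triple and quadruple that current.

If a cell fires to steps but never to ramps, it stays in my dataset. I'll tabulate those cells by group and compare ramp rheobase with them entered at 1 nA, then with them removed, to see how much rests on that assigned value.

Should step rheobase separate the pilot groups, steps will do for detection. Until then, I'm budgeting for the complete set.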